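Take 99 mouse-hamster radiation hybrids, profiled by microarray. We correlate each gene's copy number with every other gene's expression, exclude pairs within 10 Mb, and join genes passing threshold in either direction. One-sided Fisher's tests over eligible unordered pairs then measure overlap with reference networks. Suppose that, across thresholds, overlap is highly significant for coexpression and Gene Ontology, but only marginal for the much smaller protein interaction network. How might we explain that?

Let's begin with what drives a Fisher's P value: both enrichment and counts. As a rough illustration, a 20% excess over 100 expected shared edges is two standard deviations, while the same excess over 10,000 is twenty. Size alone can easily produce our contrast.

Could dropping direction distort things? Each pair gets two chances to pass, but that also raises the background edge frequency on which the test conditions. We count each unordered pair once, so there is no built-in inflation.

What else do the hybrids and arrays contribute? Fragments carry neighbouring genes together, and probes can cross-hybridise with hamster transcripts or paralogues. Our 10 Mb exclusion removes most local dosage effects, but edges remain somewhat dependent, making the nominal P values optimistic. That matters most for the marginal result, and is less likely to erase strong overlap across thresholds.

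The likeliest explanation is therefore lower power for the small protein interaction network. Biology may contribute too, since we measure transcript responses, and proteins can bind without affecting each other's expression. We should compare odds ratios and their intervals, and subsample the larger references to the same size, before claiming that protein interactions are really captured less well.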